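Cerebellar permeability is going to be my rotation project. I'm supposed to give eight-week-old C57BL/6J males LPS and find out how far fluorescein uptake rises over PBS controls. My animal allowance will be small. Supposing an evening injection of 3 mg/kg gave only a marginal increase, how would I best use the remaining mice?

Going to 5 mg/kg could cost me mice and still leave no model. A 2 mg/kg intraperitoneal dose, repeated the next evening, produces cerebellar leak and seems rarely to kill.

As results aren't uniform across labs, I'll spend a few animals comparing that with 3 mg/kg once, within approved humane endpoints. Both get matched PBS controls, dosing an hour after lights-off, and survival and uptake measurements 24 hours after the last injection. I'll stay with one dose if its leak is clear and survivable. If only two doses manage that, the remaining mice get two.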